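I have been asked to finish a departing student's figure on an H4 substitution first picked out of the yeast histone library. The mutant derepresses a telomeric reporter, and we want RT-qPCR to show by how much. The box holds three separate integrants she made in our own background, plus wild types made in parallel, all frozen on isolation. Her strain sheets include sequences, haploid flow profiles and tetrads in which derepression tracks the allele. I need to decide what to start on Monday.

My first question is whether anything besides the substitution could explain these cells' behavior. With a well from the library plate, I would worry about unnoticed diploidization or a second mutation, and I would remake the allele before trusting even a strong signal. But this box already contains the remade strains. Their ploidy is documented, the trait travels with the allele, and they have been in the freezer since isolation. I can use them as they are.

On Monday I will streak all three integrants and their controls. I will grow them in the same medium, harvest at matching mid-log densities, extract RNA and treat it with DNase. The qPCR needs reporter primers of checked efficiency, reference transcripts that stay steady in the mutant, and controls without reverse transcriptase or template.

I will average technical wells, plot each isolate separately, and express reporter RNA relative to the parallel wild types. If it is consistently higher, the legend will say that the substitution weakens silencing of this reporter.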